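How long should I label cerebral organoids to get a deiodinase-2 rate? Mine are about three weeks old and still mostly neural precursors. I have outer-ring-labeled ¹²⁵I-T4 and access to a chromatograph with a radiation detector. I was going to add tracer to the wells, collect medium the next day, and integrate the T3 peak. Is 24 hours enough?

Assay sonicated tissue instead. At this age, a day's medium can contain no detectable T3 even when deiodinase-2 (D2) is active. Precursors may retain their T3, although that is untested, and deiodinase-3 (D3) may destroy it. Breaking the cells removes the need for export, while unlabeled T3 competes for D3.

Wash several age-matched pools in cold PBS. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Save some for protein measurement, then add dithiothreitol to 20 mM.

Each 200 µL reaction gets 50–100 µg protein, about 100,000 cpm of tracer purified on LH-20 that day, 1–2 nM T4 and **10 nM unlabeled T3**. Incubate for 1–3 hours at 37°C beside tissue-free blanks. Add two volumes of cold methanol, centrifuge, dilute the supernatant with 20 mM ammonium acetate, and inject.

Activity equals 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). Pilot these starting conditions until product formation is linear and less than 20% of the T4 is consumed.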